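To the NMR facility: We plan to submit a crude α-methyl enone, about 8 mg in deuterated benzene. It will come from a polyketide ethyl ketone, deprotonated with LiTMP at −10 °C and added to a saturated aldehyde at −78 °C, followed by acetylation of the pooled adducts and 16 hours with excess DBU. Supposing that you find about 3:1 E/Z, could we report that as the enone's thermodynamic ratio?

We can measure the ratio, but calling it thermodynamic assumes that the sample has forgotten how it was made. An equilibrium composition is the same by any route. When several precursors each form products in their own proportions, the composition instead reflects which precursors were present, even after a long reaction.

Your precursors are the diastereomeric acetates, whose proportions go back to the aldol step. Deprotonation at −10 °C probably changes that mixture, perhaps through enolate geometry or aggregation, although the mechanism is unproven. You could therefore report 25% Z as an unavoidable property of the molecule, and accept a separation that you never needed.

For ketones of this type, about 3:1 is just what enolization above −30 °C gives, whereas colder enolization gives excellent E selectivity with the same elimination. Neither the cold aldol addition nor the excess DBU entitles you to assume convergence.

Please send a second sample, enolized with 2 equivalents of LiTMP for 30 minutes at −78 °C and then 20 minutes at an internal −50 °C, with every later operation unchanged. Submit both enones crude. We will integrate the β-vinyl protons, looking for E downfield of Z, and confirm it by an NOE between the α-methyl and γ-protons. If the colder sample contains clearly less Z, report the 3:1 as a result of the enolization conditions.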